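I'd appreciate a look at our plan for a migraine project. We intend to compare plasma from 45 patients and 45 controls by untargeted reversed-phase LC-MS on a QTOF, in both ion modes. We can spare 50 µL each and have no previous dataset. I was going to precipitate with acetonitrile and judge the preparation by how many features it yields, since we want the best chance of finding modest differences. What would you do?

A quick verdict based on feature count would favor the weaker preparation. Plain acetonitrile gives slightly more features, but its measurements are fainter and more variable, which makes modest differences harder to find. Taking the plasma to 1% formic acid first increases average signal in both modes and improves reproducibility, with most of that improvement in positive mode.

Make a pooled control from your samples, and assign patients and controls evenly across preparation batches. Add 5.6 µL of 10% aqueous formic acid to each 50 µL and mix. There is no advantage in a larger dose, as performance is no better at 5%. Work in sets small enough that every tube spends the same time in acid.

Then add four volumes of cold acetonitrile and vortex. Chill for 30 minutes, centrifuge at 16,000 × g for 15 minutes at 4 °C, and take off the supernatant.

Accept the slightly shorter feature list, and use this one extraction for all 90 samples, the pooled controls and the blanks.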